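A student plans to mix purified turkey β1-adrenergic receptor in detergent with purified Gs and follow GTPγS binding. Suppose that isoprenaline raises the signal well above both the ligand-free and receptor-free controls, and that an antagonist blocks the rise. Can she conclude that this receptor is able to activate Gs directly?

The signal is the sum of spontaneous nucleotide binding, basal receptor activity and agonist-driven activity. The controls account for the first two, so the excess comes from the stimulated receptor. With only purified components present, that action is direct.

A repeat in lipid is needed when a response missing in detergent is taken to mean that ligands exclude a G protein, because the absence may depend on the environment. Her claim rests on a positive excess, and activation in one environment is enough to demonstrate the ability. She should report direct Gs activation from the assay as planned.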